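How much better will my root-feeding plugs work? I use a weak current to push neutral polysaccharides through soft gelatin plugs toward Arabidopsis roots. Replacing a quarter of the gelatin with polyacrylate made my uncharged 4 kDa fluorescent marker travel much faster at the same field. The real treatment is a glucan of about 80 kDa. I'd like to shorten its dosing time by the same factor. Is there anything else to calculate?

Measure that factor again with a glucan-sized marker. Even dilute crosslinked gelatin can pass large dextrans at half the speed of small ones, while polyacrylate can make the large ones faster. Your factor could be off about threefold.

Run neutral 4, 20 and 80 kDa markers in root medium, using at least three plugs per recipe. Subtract field-off front speed from field-on speed, then divide by field strength. Compare recipes separately at each size, and base dosing on the largest. Labs don't all see the same trend, so check its direction in your plugs.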